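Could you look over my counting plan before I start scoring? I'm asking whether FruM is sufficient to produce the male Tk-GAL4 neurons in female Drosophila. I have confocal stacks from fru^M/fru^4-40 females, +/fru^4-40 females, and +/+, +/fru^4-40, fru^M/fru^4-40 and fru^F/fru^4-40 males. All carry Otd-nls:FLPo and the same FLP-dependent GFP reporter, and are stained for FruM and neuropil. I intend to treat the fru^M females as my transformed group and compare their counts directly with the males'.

Your direct comparison is sound. Treating fru^M females as transformed misleads when the other allele is wild type, because this cluster is then incompletely specified despite having the same single FruM-producing copy. Labeling with the hypomorphic fru^FLP also complicates the genotype. Your females carry fru^M over fru^4-40, and your recombinase lies outside the locus, so you can score the stacks you have.

1. Code the files so that you are blind to sex and genotype.
2. Identify the cluster by its projections and FruM staining. In groups that make no FruM, rely on position and projections, since the antibody cannot tell you whether those cells exist.
3. Count somata in each hemibrain and note the faint ones, because weak GFP does not establish that a neuron is gone. Control males should have around five to six, depending on the reporter, and your +/fru^4-40 females should lack them.
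4. Average the two sides so that each fly contributes one value. Run an ANOVA across the six groups, followed by Tukey's test, and report differences with confidence intervals.
5. Check that the +/+, +/fru^4-40 and fru^M/fru^4-40 males agree. Then assess sufficiency by comparing your transformed females with those males and with the control females. Assess necessity from the fru^F/fru^4-40 males.
6. Trace the labeled neurons, use the neuropil channel to register them to a standard brain, and compare the volumes of the principal projections.

Expect the transformed females to resemble males in number and overall shape. If they do, conclude that FruM is sufficient to specify these neurons. Should a real deficit remain after you have checked staining quality, it would be reasonable to consider doublesex. Keep the claim to anatomy, since females with a full cluster still lunge much less than males when it is activated.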